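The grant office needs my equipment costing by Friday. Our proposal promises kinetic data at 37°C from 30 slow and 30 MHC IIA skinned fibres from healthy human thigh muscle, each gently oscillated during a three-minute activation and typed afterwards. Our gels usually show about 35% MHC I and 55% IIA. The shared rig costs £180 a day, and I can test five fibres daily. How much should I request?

The cost hinges on attrition. Assuming that heat ruins most fast fibres would inflate it badly, because both types usually survive with glutaraldehyde-fixed ends, an initial 15°C activation and oscillations of 0.05% of length. I will specify all three, expect about 5% exclusions, and budget for 12%. The scarcer slow fibres then set the total at 30/(0.88 × 0.35), or 98 fibres. That takes 20 days, so I will request £3,600. Since the evidence is slim and may omit preparation breakages, I will review our actual losses after the first week.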